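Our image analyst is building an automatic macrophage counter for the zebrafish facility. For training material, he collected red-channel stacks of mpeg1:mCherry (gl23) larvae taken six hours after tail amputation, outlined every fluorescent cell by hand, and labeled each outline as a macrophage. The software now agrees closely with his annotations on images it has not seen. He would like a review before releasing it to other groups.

Most people would first test the software against a second human annotator. That would check the outlines, but both people would share the same mistake about identity. The gl23 transgene is also active in a subset of neutrophils, so the software has been taught to call those cells macrophages. In early tail wounds, its totals could run about a third too high. More training images or a nuclear marker would leave that error in place.

He should rebuild the reference set as follows.

1. Obtain larvae carrying both gl23 and mpx:GFP (i114), and make both channels required inputs.
2. Capture the complete depth of the tail, calibrating thresholds and bleed-through on siblings with just one reporter.
3. Define one counting zone, such as the area beyond the caudal vascular loop up to the amputation edge.
4. Annotate optical sections with three classes: red-only (R), green-only (G) and double-positive (D). Reserve D for a single outline filled by both colors. Split superimposed cells, and label red cells containing only green specks as R.
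5. Have the program output R as macrophages and G + D as neutrophils for each fish.
6. Have it also output D/(R + G + D) for every group, along with D/R, the proportional overcount of the old approach.

To validate the classes, he should track some cells and see whether D cells show the speed, round shape and straight paths of neutrophils. Users should verify major macrophage findings with a csf1r reporter, disregarding pigment cells.

He should not build in a correction factor for red-only images. Double-positives are roughly one in seven labeled cells in his setting, but nearer one in fifty with the colors reversed or at laser-injured hearts. Even those values have little independent support, so each user needs to measure their own.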